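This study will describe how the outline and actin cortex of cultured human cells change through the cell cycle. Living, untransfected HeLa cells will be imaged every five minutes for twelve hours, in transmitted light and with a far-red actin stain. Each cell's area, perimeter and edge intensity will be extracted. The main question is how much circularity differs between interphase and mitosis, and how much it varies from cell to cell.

Choice of probe. We will use SiR-XActin, because the choice of stain can change the outcome itself. The customary SiR-actin binds tightly and stabilises filaments. It labels HeLa cells unevenly and can cause aggregates and blebs after six hours at only 100 nM. Adding verapamil to improve labelling can cause blebbing within an hour. SiR-XActin is a separate compound with roughly 100-fold weaker binding, and it labels evenly with less disturbance.

Staining. The probe will be added to the culture medium at 0.5–1 µM, with 1 µM as the starting dose. No verapamil will be used. After about two hours at 37°C, imaging will begin without a wash. Any replacement medium will contain the probe, since the signal otherwise disappears quickly.

Pilot. A fourteen-hour run, covering staining and imaging, will include 0.5 µM, 1 µM and solvent-only wells. We will select the lowest dose that outlines most of the cells seen in transmitted light. Circularity and blebbing will be compared with the solvent controls using transmitted light for all wells. Fluorescence images will be examined for aggregates and thickened fibres.

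Acceptance criteria. Short-lived polar blebs in anaphase will count as normal. Blebbing that persists through mitotic rounding, or is widespread in interphase, will be treated as a possible artefact and resolved before we proceed. Normal division timing will not suffice, because misshapen cells can divide on schedule.

Outcome. Circularity will be calculated as 4π × area / perimeter² and summarised by cell cycle stage within each independent culture. It is sensitive to edge distortion: at constant area, a 10% longer perimeter lowers it by 17%.

Limitations. Support for the probe comes from its developers, and the shape artefacts are described mostly qualitatively. The circularity bias is expected from geometry but has not been measured. We will repeat the pilot for any additional cell line.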